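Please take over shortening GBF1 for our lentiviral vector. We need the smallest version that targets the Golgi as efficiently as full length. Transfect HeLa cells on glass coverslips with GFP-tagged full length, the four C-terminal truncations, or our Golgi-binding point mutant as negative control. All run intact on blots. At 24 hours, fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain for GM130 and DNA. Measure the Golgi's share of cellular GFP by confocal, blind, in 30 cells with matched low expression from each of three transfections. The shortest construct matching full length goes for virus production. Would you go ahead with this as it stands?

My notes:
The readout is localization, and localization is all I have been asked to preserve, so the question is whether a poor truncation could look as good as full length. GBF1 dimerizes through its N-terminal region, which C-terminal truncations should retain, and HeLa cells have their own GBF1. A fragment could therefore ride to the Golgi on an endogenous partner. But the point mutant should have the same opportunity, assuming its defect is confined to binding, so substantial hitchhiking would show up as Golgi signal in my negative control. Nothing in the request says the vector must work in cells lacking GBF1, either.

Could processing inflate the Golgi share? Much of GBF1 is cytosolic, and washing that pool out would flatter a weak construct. Stripping loosely bound protein from the Golgi would do the reverse and cost me a good short candidate. For the fixed share to be right, paraformaldehyde has to hold both pools equally well through the Triton, in each construct. Intact blots and blind scoring say nothing about that, and the point mutant cannot vouch for a protein missing whole domains. Only unprocessed cells can supply the reference.

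That is as far as argument takes me. It is from experimental results, covering few proteins and with differing outcomes, that both errors are known to occur. In particular, a truncation with severalfold weaker targeting can look normal after fixation while a point mutant still looks dispersed. Whether any of our four behaves that way has to be checked.

I will therefore change the readout before we commit to virus. I will label the Golgi with BODIPY TR ceramide, image dim cells live without saturating the Golgi or losing the cytosol, and calculate the Golgi's share of total GFP, with fixed samples alongside for comparison. I will send the shortest construct that matches full length live.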